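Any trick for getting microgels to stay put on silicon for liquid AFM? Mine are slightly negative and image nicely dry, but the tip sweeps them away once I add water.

Make the silicon positive with a thin layer of polyethyleneimine (PEI). The native oxide is negative in water, so it repels your particles as soon as they rehydrate.

- Clean the wafer with oxygen plasma for a couple of minutes or UV/ozone for 15 to 20 minutes.
- Cover it with branched PEI at about 1 mg/mL in water for 15 minutes, then rinse thoroughly and blow dry. Loose polymer will otherwise foul the tip.
- Apply the microgels at 0.01 to 0.05 wt% for 30 to 60 minutes, at around pH 6 to 7 in 1 mM salt. Use a dialysed sample, because leftover anionic surfactant competes for the surface.
- Rinse gently to remove unbound particles, keeping the surface wet, and let the cell equilibrate for 20 minutes.

The imaging force matters just as much. Avoid contact mode and use PeakForce, QI or another force mapping mode, with a cantilever of about 0.1 N/m, a setpoint of 100 to 300 pN and a slow scan of around 0.5 Hz. If you only have tapping, keep the amplitude setpoint as high as will track.

To see what is limiting you, scan a small area and then zoom out. A cleared square with particles piled at its edges means the tip is still pushing them, so lower the force. A uniformly empty surface suggests poor adsorption, so increase the concentration or time. Swollen microgels can also be nearly invisible because the tip presses through them, so check the stiffness channel before deciding they have gone.

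If they still move, dry them onto the PEI and rehydrate. This usually holds them much better, although it flattens them, so use the same preparation for any heights you compare. Poly-L-lysine is a fine substitute if you have it, while an aminosilane such as APTES is better if the coating keeps transferring to the tip. If your charge comes from carboxyl groups, EDC/NHS coupling to that aminosilane gives an anchor that survives salt and pH changes.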